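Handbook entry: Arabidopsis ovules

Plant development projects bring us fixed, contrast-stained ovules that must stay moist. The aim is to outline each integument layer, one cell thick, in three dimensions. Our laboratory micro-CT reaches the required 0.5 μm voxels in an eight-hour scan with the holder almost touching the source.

1. Embed the ovules in just-melted cocoa butter in a narrow straw. Once set, it prevents drying and gives an even background despite being crystalline.
2. Above all, wind a few layers of reflective Mylar around the straw and check rotation clearance. The film deflects radiant heat that can blur and warp single-cell layers. Settling time cannot stop this heating, and software cannot reverse the warping.
3. Image a spare with the film and then without it, because the benefit is not well quantified and may vary between scanners.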